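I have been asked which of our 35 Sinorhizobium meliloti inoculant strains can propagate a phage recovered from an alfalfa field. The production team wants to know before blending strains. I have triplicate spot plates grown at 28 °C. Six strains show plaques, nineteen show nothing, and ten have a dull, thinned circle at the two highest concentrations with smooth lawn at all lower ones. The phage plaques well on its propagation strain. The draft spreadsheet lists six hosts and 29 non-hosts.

A plaque appears only if successive infections spread through the agar before the lawn matures, so a phage can make progeny on a strain and leave no plaques. I therefore cannot call those ten strains non-hosts. Nor can I call them hosts, because lysis from without, abortive infection, depolymerases or bacteriocins could also thin a lawn. Matching triplicates and good plaques on the propagation strain fit either explanation. I need to see whether phage numbers rise.

First I will relabel the spreadsheet as plaques, zone only, or no effect, calculating efficiency of plating only for the six with plaques. The ten stay undetermined for now.

I will grow each of the ten to exponential phase in broth, add about 0.1 phage per cell, and measure the starting titre. That dose limits lysis from without and keeps the inoculum from masking progeny. The cultures will shake for 24 hours at 28 °C, which suits these bacteria. Alongside them I need phage in sterile medium as a baseline, phage with its propagation strain as a positive control, and each strain alone in case it releases its own phages.

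Afterwards I will remove the cells and titrate on the propagation strain, since the test strains would give me nothing to count. I will calculate log10(final titre / starting titre) from at least two independent experiments, each in duplicate. A rise counts if it is reproducible and exceeds both titration error and any change in sterile medium. Anything borderline gets repeated.

Strains that pass join the host list as "amplified in broth without forming plaques". The others become "no amplification detected under these conditions".

I expect most to show no rise, though a missed host could multiply the phage a thousandfold. Evidence on how often this happens is thin and may not carry over to rhizobia, so I must test all ten. Whether the phage suppresses their growth would take separate killing curves.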